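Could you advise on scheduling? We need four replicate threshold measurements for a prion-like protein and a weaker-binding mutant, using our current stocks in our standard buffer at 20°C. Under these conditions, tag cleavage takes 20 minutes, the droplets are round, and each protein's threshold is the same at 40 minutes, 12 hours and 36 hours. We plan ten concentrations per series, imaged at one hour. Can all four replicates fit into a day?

A weakened variant scored soon after the trigger always makes me pause, because a sluggish response can be mistaken for none. Prion-infected slices of normal mouse brain seem spared if examined on the timetable of faster, prion-protein-overproducing slices. Likewise, some weak prion-like constructs stay clear for 10–12 hours after cleavage, so early images inflate their thresholds.

That error requires wells that are clear when scored and condense afterwards. Your thresholds hold steady from 40 minutes to 36 hours, mutant included, with the very stocks and conditions you'll use. One hour is already on the plateau.

So yes, run all four in a day. Pair the two proteins in each replicate, and stagger the protease additions so that every series is imaged at one hour. Bracket each threshold between the highest clear well and the lowest with droplets, and report it with the time, temperature and buffer.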